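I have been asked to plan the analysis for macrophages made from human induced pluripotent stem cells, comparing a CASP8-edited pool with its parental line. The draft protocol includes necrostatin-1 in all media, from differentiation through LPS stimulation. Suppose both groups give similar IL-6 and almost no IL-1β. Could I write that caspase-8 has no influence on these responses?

I could only say that I saw no difference with RIPK1 inhibited. In caspase-8-deficient mouse marrow macrophages, necrostatin-1 suppresses ATP-independent IL-1β secretion and some IL-6 responses. Those cells can be grown from flox/flox Cre-positive marrow without rescue, though that varies between labs. I can't assume either finding holds in human cells, but masking is a risk I should test.

I also need to know what survived. If losing caspase-8 harms these cells, unedited ones could take over the pool, so I'll check the edit and the protein in the finished macrophages.

I'll differentiate both groups with and without inhibitor, count viable cells, and measure LDH at rest and after LPS. Cells grown without it will be split at stimulation, with one set left free of inhibitor and another given 30 µM necrostatin-1.

If caspase-8 remains, I won't interpret them as knockouts. If they only survive with inhibitor, I'll limit my claim to that condition. If yield, deletion and survival are adequate without it, I'll base my conclusion on the inhibitor-free comparison.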